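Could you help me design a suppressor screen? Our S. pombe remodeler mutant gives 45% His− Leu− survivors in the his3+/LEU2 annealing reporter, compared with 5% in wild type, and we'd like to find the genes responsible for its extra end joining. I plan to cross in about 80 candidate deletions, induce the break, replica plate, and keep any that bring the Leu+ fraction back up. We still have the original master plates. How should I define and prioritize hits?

Before making the crosses, establish that there is extra end joining to suppress. His− Leu− colonies can contain a normal annealing product, in which case your hits might simply improve growth or LEU2 expression. The evidence for this is limited, so test your own strain.

1. Take 20 double negatives per strain from the nonselective masters and sequence their reporter junctions, including parental and Leu+ controls. Complete LEU2 with the intervening DNA gone indicates annealing. Call end joining only from its junction, and list failed reactions as unresolved.

2. Find the annealed fraction, f, and its binomial interval. Add f × 45 percentage points to the mutant's His− Leu+ percentage, treat wild type likewise with its own values, and correct for uninduced background.

3. Follow cutting and product formation by qPCR, scaling product to each strain's late value. Slow cutting alone can make product late.

If end-joining junctions dominate, run the screen and verify hits by sequencing. If f is near one, redesign it around whichever defect remains, such as poor survival or delayed product, and rank hits by rescue of that defect.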